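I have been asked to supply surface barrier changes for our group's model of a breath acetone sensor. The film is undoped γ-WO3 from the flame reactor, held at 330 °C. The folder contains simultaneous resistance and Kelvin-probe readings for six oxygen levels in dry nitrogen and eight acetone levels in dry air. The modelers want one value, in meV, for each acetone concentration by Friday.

Every number I send depends on the slope that converts resistance into band bending. Normally I would take it from the oxygen run, but on this material resistance and work function can be related non-monotonically even in dry gas. Molecularly adsorbed oxygen may shift surface dipoles without a matching resistance change. The evidence is thin and that cause unproven, so I need to look at our own film.

First I'll plot R and φ separately against oxygen. Both must rise reversibly, and ln R must be linear in φ. If that fails, I won't fit the run, because the model would inherit a slope set by my choice of points.

The acetone run, at constant oxygen, may still be log-linear, and would then be my better guide to transduction. I'll fit ln(R/R_air) = Δφ/(mkT), with kT = 52 meV. An m near one would be consistent with depletion control, although a proportional dipole shift could hide inside it.

Without an independently validated reference, the modelers get ranges: qΔVs = m_ref·kT·ln(R/R_air), evaluated over plausible m_ref. Each 0.1 of slope uncertainty costs about 12 meV per resistance decade.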